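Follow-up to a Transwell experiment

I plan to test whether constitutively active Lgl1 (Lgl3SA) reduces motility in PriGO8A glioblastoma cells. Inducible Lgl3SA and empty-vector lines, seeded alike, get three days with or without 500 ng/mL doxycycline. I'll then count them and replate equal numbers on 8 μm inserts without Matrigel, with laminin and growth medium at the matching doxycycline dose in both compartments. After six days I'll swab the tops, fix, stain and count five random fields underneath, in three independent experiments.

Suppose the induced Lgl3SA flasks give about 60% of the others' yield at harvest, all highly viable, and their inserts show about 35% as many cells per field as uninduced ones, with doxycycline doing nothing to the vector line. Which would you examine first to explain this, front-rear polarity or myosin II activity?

A Transwell count records the cells that crossed the membrane plus any descendants they produced underneath. Over a few hours it mostly reflects movement. Over six days in growth medium it also reflects division, both above the membrane, which supplies more cells to cross, and below it. Replating equal numbers removes the earlier growth difference, but doxycycline is still present, so the gap can open again.

Your flasks indicate how large that gap could be. Induced cells reached 60% of the control yield in three days, and their high viability points to slower proliferation. If that rate difference continues, six days gives roughly 0.6 × 0.6, or 36%, as many cells with no change in motility at all. That is essentially your 35%. The vector control excludes an effect of doxycycline itself, but not an effect of Lgl3SA on growth.

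I would therefore examine neither polarity nor myosin II yet, because there is no demonstrated motility defect to explain. The estimate is rough and does not exclude one, but growth alone could account for the result.

First measure EdU incorporation and count cells in parallel laminin-coated wells over the same six days. Then test movement directly, by tracking individual nondividing cells in time-lapse or shortening the Transwell assay to well under one doubling time, with a matched total-cell count. If the induced cells still move less, polarity and myosin II become worth pursuing.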